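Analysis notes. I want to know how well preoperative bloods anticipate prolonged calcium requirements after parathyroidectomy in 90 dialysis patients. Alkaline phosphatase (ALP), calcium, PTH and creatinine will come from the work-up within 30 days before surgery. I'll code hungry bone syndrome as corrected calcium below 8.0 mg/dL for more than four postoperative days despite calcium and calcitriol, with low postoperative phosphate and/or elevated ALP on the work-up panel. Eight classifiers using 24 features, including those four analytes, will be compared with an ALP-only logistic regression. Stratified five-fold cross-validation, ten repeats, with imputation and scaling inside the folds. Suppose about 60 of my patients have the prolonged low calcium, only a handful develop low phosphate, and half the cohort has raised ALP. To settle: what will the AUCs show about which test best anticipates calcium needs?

An AUC measures how well a score ranks labelled cases above non-cases, so it rewards any predictor that helped assign the label. Cross-validation guards against overfitting, but a rule built into the outcome holds equally in every fold.

My definition takes ALP from the same work-up panel that supplies the predictors. That might matter little if nearly everyone with prolonged low calcium qualified through phosphate, or if nearly everyone had raised ALP. Neither applies. With only a handful developing low phosphate, the label is essentially prolonged low calcium plus raised preoperative ALP. Since about 60 have low calcium and only 45 have raised ALP, at least 15, less the few who qualify through phosphate, will be called non-cases despite having exactly the problem I want to predict.

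To size the effect, suppose ALP were unrelated to calcium needs and set the phosphate cases aside. About 30 patients would be cases, all with raised ALP. Of the 60 non-cases, 45 would have normal ALP and 15 raised. Cases would outrank all of the first group and, on average, half of the second, giving an AUC of (45 + 7.5)/60, or roughly 0.88. The phosphate cases would pull that down modestly, but an uninformative test would still look good.

ALP will therefore very probably come out on top, with the eight classifiers adding little to the ALP-only regression, and those AUCs will not show which test best anticipates calcium needs. ALP may well be a real predictor, since it reflects bone turnover, but this label cannot tell me how good it is.

I will redefine the outcome as corrected calcium below 8.0 mg/dL for more than four days despite treatment, with no ALP criterion, and use calcium dose or infusion duration as a secondary outcome. With about 30 non-cases, I will make the single-analyte comparisons primary and treat the 24-feature models as exploratory.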